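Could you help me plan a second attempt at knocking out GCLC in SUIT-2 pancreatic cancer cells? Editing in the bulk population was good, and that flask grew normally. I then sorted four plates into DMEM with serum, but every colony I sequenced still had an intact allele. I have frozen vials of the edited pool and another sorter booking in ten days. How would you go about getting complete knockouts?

I would change the medium first. Wild-type neighbors partly support knockouts in a pool, and sorting removes that help.

For every 50 mL of medium, freshly dissolve 46 mg of reduced glutathione in water and add it with 91 µL of 55 mM β-mercaptoethanol. That gives 3 mM and 100 µM. Thaw into this, sort into it, and keep using it for routine culture. Feeding every two to three days is a reasonable precaution.

Please don't simplify the recipe. With only glutathione, you can expect four encouraging days and next to no colonies. Its ethyl ester is no dependable way to replenish the cells, either. A ferroptosis blocker would also miss the main problem, as death after GCLC loss is chiefly apoptotic.

Pick the small, late colonies too, since true knockouts lag even when supplemented, and confirm them by sequencing and immunoblot. Not every lab sees the same behavior, so withdraw the supplements from some confirmed cells for 96 hours. Expect partial rescue by 20 µM Q-VD-OPh and none by 10 µM vitamin E. If vitamin E rescues and BODIPY C11 oxidation rises without it, add ferroptosis protection.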